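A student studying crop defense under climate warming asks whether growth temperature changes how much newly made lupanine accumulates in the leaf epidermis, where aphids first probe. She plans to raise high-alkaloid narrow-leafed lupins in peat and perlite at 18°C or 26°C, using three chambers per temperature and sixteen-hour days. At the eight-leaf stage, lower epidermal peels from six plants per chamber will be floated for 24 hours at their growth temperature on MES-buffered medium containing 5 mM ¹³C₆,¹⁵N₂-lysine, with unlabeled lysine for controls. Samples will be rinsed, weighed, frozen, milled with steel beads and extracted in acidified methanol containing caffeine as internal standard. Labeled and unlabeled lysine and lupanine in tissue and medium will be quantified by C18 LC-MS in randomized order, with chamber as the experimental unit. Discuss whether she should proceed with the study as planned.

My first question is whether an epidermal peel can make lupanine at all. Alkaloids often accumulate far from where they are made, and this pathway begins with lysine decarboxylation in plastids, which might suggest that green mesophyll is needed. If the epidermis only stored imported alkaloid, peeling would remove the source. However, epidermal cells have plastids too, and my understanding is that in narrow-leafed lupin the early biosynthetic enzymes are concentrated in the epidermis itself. But does epidermis keep its lupanine once isolated? Reasoning cannot settle that. Experimental evidence from this species, though limited, shows that floated peels can lose nearly all their alkaloids within about six hours. The cause is unknown, and if cells die or degrade the product, sampling the medium will not help.

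After 24 hours she would probably find little labeled lupanine in either group. She might conclude that epidermis accumulates little at either temperature, or mistake faster deterioration at 26°C for weakened defense.

I would instead have her feed whole detached leaves 5 mM labeled lysine through the cut petiole for 24 hours at their growth temperature, peeling only at harvest and freezing the peels immediately.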